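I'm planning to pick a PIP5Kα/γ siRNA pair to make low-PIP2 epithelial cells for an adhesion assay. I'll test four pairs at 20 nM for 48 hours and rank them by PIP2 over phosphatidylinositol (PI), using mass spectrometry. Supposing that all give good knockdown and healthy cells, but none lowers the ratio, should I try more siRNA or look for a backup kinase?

Best answer: Your score has a denominator that the treatment could also reach. When a reference sinks along with the signal, success looks like no effect. Microbiologists meet a related problem when a regulator and its inducer repress their supposedly constant reference promoter. Nobody knows how, and growth looks normal, but every relative strength comes out too high.

Your reference is PI, and this double knockdown can lower it in viable cells, at least in one line. You could discard a pair that works, or chase compensation that isn't there.

Before trying either idea, compare PI over its internal standard between identically seeded control and knockdown wells, with cell counts. If it drops, rescore PIP2 against its own standard and cell input. Protein and other substitutes may be too noisy to reveal a 20% loss, so be prepared to leave the ranking undetermined. In that event, deplete PIP2 with a pan-PIP5K inhibitor for about 30 minutes. Titrate in cells, expecting micromolar doses, recheck PI and confirm with a second compound.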